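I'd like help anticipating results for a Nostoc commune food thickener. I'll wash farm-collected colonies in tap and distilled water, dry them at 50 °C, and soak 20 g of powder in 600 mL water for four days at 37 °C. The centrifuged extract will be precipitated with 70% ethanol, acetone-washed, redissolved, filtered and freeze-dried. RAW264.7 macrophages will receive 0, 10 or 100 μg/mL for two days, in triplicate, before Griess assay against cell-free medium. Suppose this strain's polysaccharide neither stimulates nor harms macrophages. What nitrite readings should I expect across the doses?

Expect nitrite to rise anyway, from roughly 1–3 μM in untreated wells to perhaps tens of micromolar, possibly plateauing by 10 μg/mL.

The likely cause is endotoxin. Farm colonies carry Gram-negative bacteria that survive washing and mild drying, and four days in water at 37 °C lets them multiply. Their lipopolysaccharide precipitates with your polysaccharide and passes through filters. RAW264.7 cells respond to roughly 1 ng/mL, which is only 0.001% of your top dose, and the cell-free blank cannot correct for this.

Use a short, hot extraction, measure endotoxin with a glucan-insensitive assay, and test with and without polymyxin B alongside a lipopolysaccharide control. Endotoxin-free material should read at baseline throughout.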